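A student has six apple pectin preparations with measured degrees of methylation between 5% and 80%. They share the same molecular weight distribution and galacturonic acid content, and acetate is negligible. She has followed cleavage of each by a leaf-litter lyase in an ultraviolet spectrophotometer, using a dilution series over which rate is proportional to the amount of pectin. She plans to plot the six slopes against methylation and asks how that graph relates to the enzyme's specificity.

Each cleavage creates a double bond that absorbs near 235 nm, so the initial rise in absorbance measures the rate v. At substrate concentration S, with enzyme and buffer fixed,

v = Vmax·S/(Km + S).

When S is well below Km, this reduces to v = k·S, where k = Vmax/Km. Her slopes therefore estimate k, the usual measure of specificity.

In general, k can depend on both degree of methylation (DM) and number-average molecular weight (Mn). For modest differences between two pectins,

Δk ≈ a·ΔDM + b·ΔMn,

where a and b are the enzyme's sensitivities to each property. Among assorted commercial products, the second term can exceed the first and be mistaken for it. Her preparations share one molecular weight distribution, so ΔMn = 0 and that term disappears, whatever the value of b.

She can thus plot k against DM and read the preference directly, as planned. She should label the axis Vmax/Km and state the concentration range, because straight lines give neither constant separately and do not predict the ranking at saturation.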